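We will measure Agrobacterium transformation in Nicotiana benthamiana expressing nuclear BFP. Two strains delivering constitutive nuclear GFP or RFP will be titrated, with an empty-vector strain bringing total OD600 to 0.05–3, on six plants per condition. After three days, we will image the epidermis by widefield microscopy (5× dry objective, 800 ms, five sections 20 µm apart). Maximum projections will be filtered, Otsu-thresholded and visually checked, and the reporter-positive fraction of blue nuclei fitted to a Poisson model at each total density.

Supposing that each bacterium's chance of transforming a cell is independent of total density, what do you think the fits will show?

I'll begin with what Otsu thresholding was designed for: images with two reasonably distinct brightness classes. Strongly expressed fluorescent proteins concentrated in well-separated epidermal nuclei come close to that, and BFP independently marks which nuclei to count. The low-power objective has enough depth of field that 20 µm steps should miss few of them.

What if crowding makes transformed nuclei dimmer? Competition for expression or plant stress could do that, and missed nuclei would look like reduced efficiency. But to halve the apparent efficiency at low reporter doses, I'd have to lose about half the positives. After three days of constitutive expression and with an 800 ms exposure, most should sit well above background. Otsu's threshold also moves down with general dimming, and the visual check should expose substantial numbers of missed nuclei. I'd expect some loss of faint ones, but too little to change the result. Confirming that positive intensities remain separate from background at OD 3 would settle it using the same images.

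The Poisson model, in turn, assumes equally accessible targets, and a leaf only approximates that. Guard cells are rarely transformed, and pavement cells vary in size. This can lower the plateau and soften the curve, but it should do so similarly at every total density. Allowing a shared plateau below one handles most of it.

Under your supposition, I expect the fits to collapse onto one curve for each reporter, with the positive fraction approximately A × (1 − exp(−α × reporter OD)), where A is the susceptible fraction. The response will be linear at low reporter OD and then saturate. The fitted α should stay essentially constant from total OD 0.05 to 3, and be similar for GFP and RFP if delivery and detection are comparable. A large, systematic fall in α would be evidence against density independence.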